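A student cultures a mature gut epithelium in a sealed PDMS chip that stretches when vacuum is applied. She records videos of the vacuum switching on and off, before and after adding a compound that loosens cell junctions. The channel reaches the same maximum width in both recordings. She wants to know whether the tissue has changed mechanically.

**Does equal width mean unchanged tissue?**

No. PDMS sets how far the chip stretches, but tissue damping can lengthen recoil by roughly half.

**What should she measure?**

She should fit strain after abrupt release to ε(t) = ε_rest + A·exp(−t/τ_c), excluding any instantaneous jump. She then removes the cells with trypsin and repeats with unchanged pneumatics. A retardation time τ_c falling toward this baseline suggests damage.

**How can she trust that reading?**

Labs report mixed results, so she should confirm that the healthy tissue's delay exceeds measurement scatter and inspect the junctions.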